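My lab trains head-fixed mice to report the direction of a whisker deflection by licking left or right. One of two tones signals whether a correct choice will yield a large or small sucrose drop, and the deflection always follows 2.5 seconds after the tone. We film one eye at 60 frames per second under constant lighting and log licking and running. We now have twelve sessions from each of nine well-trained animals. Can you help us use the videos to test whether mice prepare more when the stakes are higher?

Build the analysis around how quickly the pupil expands as the deflection approaches. With a learned delay, an animal can leave preparation until late. The pupil trails behind, so the usual comparison of mean size against a pre-tone baseline may show nothing even when expansion rates differ. That early baseline probably also brings in noise from drift and the tone response.

1. Extract diameter from every frame, remove blinks and grooming artefacts, and align trials to the deflection.
2. Plot one average across both drop sizes. Mark where its last climb begins and commit to that start. In people, about 700 ms before the target is a reasonable first guess.
3. Set the end before the deflection's own pupil response emerges. The human guide is 300 ms after onset, or 200 ms if a light reflex is possible. These values are thinly supported even in people, and mice may respond sooner, so check the latency in your pooled trace.
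4. Within that span, compute b = Σ(t − mean t)(p − mean p) / Σ(t − mean t)², using diameter p and time t in seconds. Subtracting a baseline leaves b unchanged.
5. Compare b between each mouse's large-drop and small-drop averages. Alternatively, fit individual trials, check their reliability, and use a mixed model with sessions nested in mice.
6. Make sure the climb is approximately straight and that nudging either boundary keeps the sign of the difference.
7. Replot relative to the 500 ms before the deflection. Separation too early to be stimulus-evoked points to preparation, but it is the same climb and provides no independent confirmation. Later differences may inherit it too.
8. Ask whether larger b goes with earlier correct licks and whether size differences fade before the outcome. Check running and anticipatory licking, because movement also dilates mouse pupils.

If possible, add sessions in which sucrose arrives regardless of performance. An effort effect should weaken there, though reward-related arousal cannot be ruled out entirely. Present mean size alongside b as a secondary result.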